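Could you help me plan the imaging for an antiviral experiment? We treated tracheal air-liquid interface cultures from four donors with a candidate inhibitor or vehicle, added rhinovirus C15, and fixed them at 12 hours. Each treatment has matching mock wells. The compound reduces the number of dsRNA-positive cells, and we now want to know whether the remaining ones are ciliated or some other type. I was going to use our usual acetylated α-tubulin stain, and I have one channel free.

A ciliated cell infected with rhinovirus C can lose its apical acetylated tubulin by 12 hours and still express FOXJ1. Tuft counts thus mix cell identity with cell damage. If your compound merely preserves tufts, it could appear to change which cells are infected.

Give the free channel to FOXJ1. If you use mouse antibodies for both dsRNA and FOXJ1, choose different isotypes and matching secondaries, then apply conjugated anti-tubulin last. Derive cutoffs from each donor's mocks. Scan the full epithelium in increments of 1 µm or less, linking each dsRNA signal to its nucleus and tallying ambiguous cells separately.

Treat FOXJ1-positive cells as ciliated regardless of their surface. Add, with a flag, any plainly tufted FOXJ1-negative cells. Divide this total by scorable infected cells for each donor and treatment, and compare it with the tuft-only value. Analyze apical, dispersed and absent tubulin as its own endpoint.

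Reports are few and conflicting, so confirm that tuft loss is concentrated in infected FOXJ1-positive cells compared with neighbors and mocks, that tufted infected cells keep FOXJ1, and that the drug alone leaves FOXJ1 unchanged.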